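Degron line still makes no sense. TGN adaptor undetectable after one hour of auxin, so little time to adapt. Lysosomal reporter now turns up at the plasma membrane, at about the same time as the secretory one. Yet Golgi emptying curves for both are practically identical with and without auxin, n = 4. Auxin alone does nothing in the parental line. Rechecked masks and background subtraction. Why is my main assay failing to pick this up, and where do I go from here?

Your assay measures how fast cargo leaves the Golgi, and what you've changed is how it leaves and where it goes. Without the adaptor, the lysosomal reporter most likely shares carriers with the secretory one, which explains why they surface together. These may be ordinary secretory carriers or the microtubule-dependent, apparently unsorted tubules that can keep the Golgi emptying on time after AP-1 loss.

There are two alternatives. The reporter may normally visit the surface briefly, as some LAMP1 does, and now stay there because retrieval is impaired. Or it may reach endosomes normally and then recycle outwards, although the matching arrival times make that less likely.

The most direct test is to image both reporters together, with and without auxin, at about two frames per second during peak exit. Look for extra tubules, score the fraction of secretory carriers containing lysosomal reporter, then use TIRF to see whether they fuse with both aboard. More shared carriers and joint fusion would establish direct missorting. Use simultaneous acquisition if possible, because moving carriers separate between sequential exposures.

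Also repeat the emptying curves, with and without auxin, in 10 µM nocodazole, added four hours before release and kept in. Mask all the scattered stacks and check that controls still export. A delay appearing only in nocodazole suggests a microtubule-dependent bypass, though other adaptors may not behave like AP-1.

To check for a hidden surface route, keep a fluorescent nanobody against the luminal tag in the medium during release. Substantial uptake without auxin means the reporter already travels that way, so compare internalization rates after labelling on ice and warming for 5 to 15 minutes. For the endosomal detour, preload fluorescent transferrin and see whether the reporter passes through those compartments before surfacing.

Then make destination your main readout. Measure surface over total reporter by flow cytometry at 0, 30, 45, 60, 90 and 120 minutes, and lysosomal delivery at two to four hours using dextran loaded and chased beforehand. Use mCherry or Halo for that, since GFP fades in acid. If carriers are too dim to score, these two measurements will still establish misdelivery.

Finish with a non-degradable adaptor rescue, and keep the emptying curves in the paper. They show that bulk exit speed is preserved while sorting fails.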